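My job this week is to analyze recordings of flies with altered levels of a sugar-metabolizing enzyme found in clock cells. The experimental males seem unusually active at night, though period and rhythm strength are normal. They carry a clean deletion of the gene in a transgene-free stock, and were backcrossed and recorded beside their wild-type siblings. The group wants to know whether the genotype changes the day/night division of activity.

Dismissing this shift as a side effect of protein expression would be a mistake. That worry arises when tim-Gal4 drives a protein, because even unrelated ones can alter day/night activity with rhythms intact, and parental controls miss it. My flies carry a deletion and no transgenes. Nothing is being driven, so lacZ or luciferase crosses would control for nothing here.

The wild-type siblings are the right comparison. I'll compute (D − N)/(D + N) from each fly's mean day and night activity, compare the two genotypes within each lighting condition, and report the difference with its confidence interval.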